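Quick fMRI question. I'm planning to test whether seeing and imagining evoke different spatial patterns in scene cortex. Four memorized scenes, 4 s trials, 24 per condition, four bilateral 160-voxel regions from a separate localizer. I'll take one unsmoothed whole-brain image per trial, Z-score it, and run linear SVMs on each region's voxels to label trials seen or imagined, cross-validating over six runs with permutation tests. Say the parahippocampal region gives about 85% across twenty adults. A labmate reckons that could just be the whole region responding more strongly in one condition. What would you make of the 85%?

My first thought is whether the Z-scoring removes a regional difference. Your 160 voxels are well under 1% of the brain, so they barely affect a whole-brain image's mean or spread. Their shared rise survives, as it would if you Z-scored each voxel across trials. A linear SVM can exploit it simply by summing voxels.

Is that enough for 85%? I'd need the conditions separated by about two standard deviations of trial noise. Roughly, seeing scenes might raise parahippocampal signal by 1% and imagining them by 0.3%. Averaging 160 voxels suppresses independent noise, leaving perhaps 0.3 to 0.4% from shared fluctuations. That gives a separation of about two, so amplitude alone could plausibly deliver the whole result. Cross-validation and permutation tests won't help, because the amplitude difference is real and repeats across runs.

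I also wonder whether subtracting the regional mean would suffice. Probably not: if imagery is a weaker copy of perception, the most responsive voxels still change most, leaving a classifiable residue.

So I'd side with your labmate. The 85% shows that the region distinguishes seeing from imagining, most likely largely through response strength, and it doesn't establish different spatial patterns. I'd first classify using only the regional mean. Then I'd test whether imagery is just a scaled, offset version of perception, by checking whether their baseline-relative patterns correlate across independent runs less well than their within-condition reliabilities predict. A reliable shortfall would support your spatial claim.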